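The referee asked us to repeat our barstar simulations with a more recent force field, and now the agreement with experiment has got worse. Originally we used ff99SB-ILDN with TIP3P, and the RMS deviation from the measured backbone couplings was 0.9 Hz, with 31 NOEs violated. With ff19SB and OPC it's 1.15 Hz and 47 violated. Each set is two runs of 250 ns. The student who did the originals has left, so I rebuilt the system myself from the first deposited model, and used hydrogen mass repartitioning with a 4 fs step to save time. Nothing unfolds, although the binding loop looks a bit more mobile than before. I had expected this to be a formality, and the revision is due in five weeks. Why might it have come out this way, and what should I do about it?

My best bet is that limited sampling and the rebuilt system account for much of the difference. Two 250 ns runs can easily disagree over a mobile loop, and you changed the setup along with the force field. A real difference is possible too, since newer parameters don't improve every protein. Mass repartitioning is the least likely cause, as it has little effect on equilibrium structure.

I would work in this order:

1. Put the old trajectories through your current analysis and check that you recover 0.9 Hz and 31 violations. Karplus coefficients, r^-6 averaging, equivalent protons and the violation threshold must all be treated identically.
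2. Discard equilibration and pool each set's runs before calculating violations, since NOEs are ensemble averages and separate scoring can overstate the disagreement. Then score each run, and each half run, to see the scatter. If runs within a set differ as much as the sets do, you have no evidence that either force field is better.
3. Plot the errors by residue. If they cluster in the binding loop in just one run, a single excursion is probably responsible, and you need more replicas. Large violations on one residue across runs may be a misassignment, so apply any justified correction to both sets and report the scores with and without it. Check violation sizes too, because counts exaggerate small shifts across a threshold.
4. Compare your topology and starting coordinates with the student's, especially the PDB entry, histidine states, termini, salt and temperature. Barstar is often studied as the C40A/C82A mutant, and residue 40 lies in the binding region, so confirm the construct. Correct any mismatch before running more.

Allow two days for those checks, then launch about five 500 ns runs per force field, using the same selection of deposited models and identical preparation, with 4 fs for both. For a protein this small, that should take a week or two on one modern GPU. If ff99SB-ILDN recovers its earlier agreement, your rebuild and time step are cleared. If it doesn't, repeat a few runs at 2 fs.

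Should ff19SB remain worse, even when you leave out each run in turn, report both with uncertainties across runs. Present it as a result for barstar, since another protein could reverse the order. Show whether your conclusions hold under each, which is probably what the referee wants to know.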